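Two populations on a cytometer, so two levels of gene activity: that quick interpretation can be wrong in yeast deprived of glucose. Some cells turn acidic, and the green reporter mNeonGreen dims, probably quenched by the acid, while red mScarlet-I stays bright. The condition you impose can change how well a label shines, and may affect one label while sparing another.

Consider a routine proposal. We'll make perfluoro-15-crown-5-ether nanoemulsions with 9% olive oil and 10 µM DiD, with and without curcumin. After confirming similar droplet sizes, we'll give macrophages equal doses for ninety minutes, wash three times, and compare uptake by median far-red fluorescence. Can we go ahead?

Ask whether the label has the same surroundings in both groups. It doesn't, and wherever that is so, brightness may stop being a fair measure of amount. The droplet is our yeast cell, adding curcumin is our glucose withdrawal, and DiD is our green protein. If the dye is dimmed, macrophages that swallow equal numbers of droplets will appear to take up fewer loaded ones.

For this pairing, you should expect a dimmer emulsion. Being spectrally far from curcumin doesn't protect DiD. We have no grounds to blame acid, as the cause hasn't been established. But here too there's an alternative label: DiR, a close chemical relative, seems to keep its brightness.

That rests on little evidence, so add one step before touching the cells. With each dye, make loaded and drug-free emulsions alike in oil, cosolvent and processing. Resuspend, and read a twofold series to 1:16 at a single gain. After subtracting blanks, take forward the dye whose two curves coincide within the spread of independent batches, most likely DiR.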